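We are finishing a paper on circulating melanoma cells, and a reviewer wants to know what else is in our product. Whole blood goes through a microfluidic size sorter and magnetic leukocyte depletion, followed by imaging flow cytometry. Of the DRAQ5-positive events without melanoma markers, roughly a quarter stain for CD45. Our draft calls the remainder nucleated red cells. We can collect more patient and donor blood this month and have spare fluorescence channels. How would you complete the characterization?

Take out the nucleated red cell label for now, and stain explicitly for bare nuclei. Your draft assumes that each DNA signal belongs to a whole cell. A free nucleus can travel with cells through the sorter, yet offers no surface antigens for depletion or identification. Such nuclei can greatly outnumber erythroblasts, so even an expanded antibody panel could leave about half your background unnamed.

1. Add fluorescent concanavalin A, which binds mannose-containing glycans in the nuclear envelope. Run it with DRAQ5, your melanoma markers, CD45/CD16, glycophorin A, CD41 and brightfield.
2. Establish its concentration and cutoff using whole cells and nuclei you have isolated on purpose. The lectin also binds cell surfaces, and permeabilization opens up internal membranes. If you fix, try staining first and check that the distinction survives.
3. Gate on DRAQ5 and remove melanoma-marker-positive events. What remains is your denominator.
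4. Assign bare nuclei by concanavalin A, leukocytes by CD45/CD16, erythroblasts by glycophorin A, and megakaryocytes by an unbroken CD41 border with suitable morphology. Each must be negative for the other three stains. Disregard speckled CD41 from attached platelets, and keep all other combinations unclassified.
5. Inspect the brightfield gallery to make sure the bare nuclei have no cytoplasm. Treat donor blood exactly as you treat patient blood.
6. Tabulate each class as a share of the denominator and per milliliter of starting blood. Coverage above 90% is achievable. If yours is much lower, troubleshoot stains and cutoffs before adding lineages.

Expected proportions rest on little evidence, and some patients have many more erythroblasts, so show each sample separately. Tell the reviewer that the nuclei's origin, including any role of processing, is unknown, and that unclassified events could contain melanoma cells lacking your markers. Until the staining is done, write that the remainder is probably a mixture led by bare nuclei, with fewer erythroblasts, and that this is unconfirmed.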